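A yeast geneticist naturally assumes that matched laboratory stocks are identical. Yet a gene that favours its own inheritance by killing spores can seem inactive in one stock, because a related gene there has become an antidote, probably by copying part of its sequence.

A fly geneticist similarly trusts the inbred parent stock as a healthy control. But its eggs can hatch poorly too, apparently through very early arrest, concealing the damage that a maternal mutation does to embryos.

Each stock's private history distorts the verdict on the gene under study.

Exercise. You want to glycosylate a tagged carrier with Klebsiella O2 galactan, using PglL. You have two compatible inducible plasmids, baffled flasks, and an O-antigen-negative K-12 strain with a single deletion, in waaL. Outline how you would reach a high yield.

Solution. The trusted stock here is K-12, whose disrupted wbbL leaves the other O-antigen genes in place. Like the yeast antidote, though by an unknown mechanism, they can make working machinery look weak. As with the flies, the baseline itself may be faulty, so tuning induction could waste weeks.

These residual genes can suppress glycosylation despite the loss of waaL, although some systems convert well anyway. First measure G/(G+U) on an unsaturated blot, where G is the glycosylated ladder and U the unmodified band. If it is low, delete wbbH through wbbL, which with PglL and O2 can raise it from about 0.1 to 0.9. Compare hosts under identical induction, and confirm any gain as purified sugar per litre.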